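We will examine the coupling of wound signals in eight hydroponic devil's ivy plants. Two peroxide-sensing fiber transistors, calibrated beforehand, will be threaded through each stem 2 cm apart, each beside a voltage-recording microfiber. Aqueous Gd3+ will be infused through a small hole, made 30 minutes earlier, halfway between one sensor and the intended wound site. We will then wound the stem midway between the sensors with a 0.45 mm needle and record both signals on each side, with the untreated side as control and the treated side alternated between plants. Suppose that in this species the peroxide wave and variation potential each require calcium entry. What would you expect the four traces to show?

Gd3+ blocks calcium-permeable channels, so the obvious prediction is that both signals appear on the untreated side and both are suppressed beyond the infusion.

Could the hole and liquid cause that block by themselves? They would have to interrupt most of the conducting tissue or leave it unresponsive. Devil's ivy has many vascular bundles scattered through its stem, so a small hole leaves most routes intact, and a little water is a mild disturbance to wet tissue. Thirty minutes also allows the puncture's own transient to largely subside, and any lingering effect would probably extend to both sensors over this short distance. A water-only infusion would document this, but a one-sided mechanical block is unlikely.

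The straightforward prediction holds. On the untreated side, the voltage trace should show a variation potential with slow recovery, and the transistor should register a peroxide rise. On the treated side, both traces should be flat or strongly reduced. That pattern reflects a shared calcium requirement, without establishing that either signal drives the other.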